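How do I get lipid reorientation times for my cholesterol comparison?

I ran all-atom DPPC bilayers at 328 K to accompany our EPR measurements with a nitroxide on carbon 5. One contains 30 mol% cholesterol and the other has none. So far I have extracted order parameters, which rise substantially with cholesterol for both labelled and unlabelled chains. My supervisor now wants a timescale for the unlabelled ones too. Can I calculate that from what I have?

Yes, but return to the trajectories. Converting order through a cone model with unchanged diffusion predicts faster relaxation, whereas simulated fluid DPPC keeps roughly the same upper-chain time. The nitroxide is no substitute, as it slows about twofold.

At sn-2 carbon 5, track the unit vector perpendicular to both C–H bonds. Calculate its second-rank autocorrelation C(t), fit two exponentials plus a plateau S², and integrate the fitted (C − S²)/(1 − S²) to get the time. Do this for each bilayer and see whether the times really match, because results elsewhere are mixed.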